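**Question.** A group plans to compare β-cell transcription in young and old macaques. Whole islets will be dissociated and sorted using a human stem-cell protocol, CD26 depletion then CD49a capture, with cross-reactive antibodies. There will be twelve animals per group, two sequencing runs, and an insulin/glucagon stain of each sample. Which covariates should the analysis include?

**Model answer.** Beyond sex and sequencing run, consider that cell identity rests on a borrowed marker rule. In unfamiliar tissue, additional lineages may satisfy it. A zebrafish macrophage reporter, for instance, also marks some neutrophils at wounds, so changes in one cell type get assigned to another.

Here, an age-related shift in co-captured cells would masquerade as β-cell regulation.

In stem-cell islets, this sort can collect δ cells with β cells. Laboratories report mixed results, and carryover in macaques is only a suspicion. Test it by staining sparse aliquots for insulin and somatostatin with DAPI, scoring several hundred cells per animal. If the somatostatin-only fraction is substantial, include it as a covariate, especially before interpreting SST or HHEX.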